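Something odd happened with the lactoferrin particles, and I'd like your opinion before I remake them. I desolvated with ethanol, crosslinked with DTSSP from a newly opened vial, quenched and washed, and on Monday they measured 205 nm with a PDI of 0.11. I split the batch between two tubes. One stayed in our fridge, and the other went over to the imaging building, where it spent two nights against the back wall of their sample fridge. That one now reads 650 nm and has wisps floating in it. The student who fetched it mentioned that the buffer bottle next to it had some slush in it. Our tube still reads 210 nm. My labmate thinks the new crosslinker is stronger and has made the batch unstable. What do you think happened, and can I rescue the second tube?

The second tube almost certainly froze against the back wall, as the slush suggests. Ice concentrates particles and salts, forcing aggregation. The DTSSP isn't to blame, since your half had the same crosslinker and is fine.

Full rescue is unlikely, but you can try this:

1. Pipette gently and bath sonicate for a few minutes in cool water.
2. Spin at about 500 g for three minutes to remove the wisps.
3. Remeasure the supernatant. If it is near 210 nm with a PDI below 0.2, recheck the protein concentration and keep it for pilot work. Otherwise, discard it.

Use your good tube for imaging, and remake only if you need more, with the same recipe. Store the next aliquot toward the front of their fridge, beside a min/max thermometer.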